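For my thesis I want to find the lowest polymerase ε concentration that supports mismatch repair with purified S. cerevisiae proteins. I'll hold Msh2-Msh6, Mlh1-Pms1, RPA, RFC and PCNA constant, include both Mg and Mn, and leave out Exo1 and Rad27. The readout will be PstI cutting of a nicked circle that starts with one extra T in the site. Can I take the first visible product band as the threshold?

Use a CC mispair if possible, and add a zero-polymerase point with everything else present. Even without repair, PstI nicks the strand lacking the extra T. A second nick close by on the other strand, likely from Mlh1-Pms1, then breaks the molecule. That small background could masquerade as activity at your lowest concentrations, and CC reduces it without abolishing it. Dropping Msh2-Msh6, PCNA or RFC can conceal it by shutting down nicking.

Plot the raw values, zero included, and set your threshold where cleavage first rises clearly above the zero-polymerase point.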